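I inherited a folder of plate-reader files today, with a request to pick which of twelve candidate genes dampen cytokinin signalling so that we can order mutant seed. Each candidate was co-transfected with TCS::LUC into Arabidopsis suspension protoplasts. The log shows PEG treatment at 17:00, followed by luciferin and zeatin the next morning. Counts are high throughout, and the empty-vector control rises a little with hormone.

I can't rank inhibitors when my control barely responds. The overnight wait probably loaded the cells with luciferase, hiding induction even if their own genes responded normally. Dividing by baseline won't rescue these files.

Before ordering seed, I'll redo the transfections early, with equal total DNA, give luciferin at hour 6, and add zeatin or mock at hour 7. Then I'll compare candidates by both the ratio and the difference of curve areas. That timing comes from just one culture, so I'll check nearby rests against overnight with our control first.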